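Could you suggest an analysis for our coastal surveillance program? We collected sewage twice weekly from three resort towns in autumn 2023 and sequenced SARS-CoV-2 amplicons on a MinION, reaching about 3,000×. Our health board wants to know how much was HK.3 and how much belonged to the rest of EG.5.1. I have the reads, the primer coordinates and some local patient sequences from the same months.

Fit individual haplotypes with WEPP, and calculate lineage totals afterward. Your towns' viruses will carry mutations beyond their lineage definitions, sometimes shared across your two groups. Using a single barcode for each lineage can therefore credit one group with the other's abundance. More sequencing leaves that bias intact, and bootstrap intervals won't show it.

1. Obtain the full, lineage-labeled mutation-annotated tree for that autumn, with inferred ancestors. Check that it represents your patient sequences.
2. Run WEPP on the tree, reads, primers and reference genome, masking bases below Phred 20. It chooses candidates from read placements, then repeatedly fits proportions, merges rare haplotypes and tries nearby ones.
3. Total HK.3 and the remaining EG.5.1 separately, resolving aliases. Report a combined figure wherever indistinguishable haplotypes fall in both.
4. Review badly fitted alleles, and compare with patient proportions, allowing about a week's lag.

An advantage on real nanopore samples is not yet established. Before briefing the board, simulate known mixtures of actual patient genomes with your error profile and coverage, and see whether you recover this split.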